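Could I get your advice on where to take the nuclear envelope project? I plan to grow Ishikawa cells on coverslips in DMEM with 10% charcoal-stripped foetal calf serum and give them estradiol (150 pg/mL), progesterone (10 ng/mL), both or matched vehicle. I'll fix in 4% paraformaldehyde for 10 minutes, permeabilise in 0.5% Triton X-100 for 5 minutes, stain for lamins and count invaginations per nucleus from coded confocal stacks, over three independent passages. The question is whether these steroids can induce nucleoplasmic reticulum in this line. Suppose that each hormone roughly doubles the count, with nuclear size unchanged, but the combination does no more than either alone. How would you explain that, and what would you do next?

If I imagine this result misleading me despite clean vehicle controls, I look first at the medium, which every coverslip shares. Stripping removes lipids and growth factors along with steroids, so could the response be peculiar to deprived cells? It might be smaller in ordinary serum, where steroids are already present. But the question is whether these hormones can induce nucleoplasmic reticulum, and a low-steroid baseline is the right way to ask that. Stripping alone cannot explain a doubling over matched vehicle.

I also wonder whether the counting could create the plateau, with crowded invaginations merging in the stacks. Additive effects would give about three times baseline, so I would have to miss a third of the structures in the combination. That seems unlikely if the tubules are visibly separate.

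The doses are more informative. They come to about 0.55 nM estradiol and 32 nM progesterone, each enough to occupy much of its receptor, so either could plausibly drive a common downstream process to its limit.

I would therefore conclude that both steroids induce nucleoplasmic reticulum, most likely through a shared, saturable step such as the supply of new membrane or lamin. Unchanged nuclear size argues against simple shrinkage and wrinkling. Next I would titrate each hormone and combine submaximal doses. A shared ceiling predicts that low doses add up to the same plateau, whereas progesterone dampening estrogen signalling predicts a shortfall even below it. I would then test receptor dependence with fulvestrant and mifepristone, and probe membrane supply by knocking down CCTα, the rate-limiting enzyme of phosphatidylcholine synthesis.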